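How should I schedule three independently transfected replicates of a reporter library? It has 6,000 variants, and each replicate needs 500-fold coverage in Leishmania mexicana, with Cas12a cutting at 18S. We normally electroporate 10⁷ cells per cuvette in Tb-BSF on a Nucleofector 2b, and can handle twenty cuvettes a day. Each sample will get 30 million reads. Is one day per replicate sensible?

Read depth is what people usually query, but 5,000 reads per variant is plenty. The trouble is that your timetable counts operations, while your design counts successful events. Where each operation yields few of those, a full day's work can still be a tiny sample, and measuring it more deeply adds no independent observations.

One of your cuvettes gives about 5,000–7,000 transfectants. A day therefore buys roughly 20-fold coverage, and founder sampling would add scatter that you might blame on biology. Reaching three million per replicate would take around 500 cuvettes.

Change the transfection before booking the days. Cas12a cutting combined with the Lonza Basic Parasite Nucleofector kit yields one transfectant per 70–100 cells, some 20 times the Tb-BSF rate with the same machine and program. The advantage is unexplained and documented by one laboratory, so reserve time for a one-cuvette pilot, scored by limiting dilution.

If that gives about 1%, each replicate needs just three kit cuvettes, fed by 60 mL of culture at 5×10⁶/mL. Put 10⁸ cells and 10 µg each of linearized donor and crRNA template into 120 µL per cuvette, and use X-001. One day per replicate is then comfortable. Order about eighteen cuvettes to cover the nine, the pilot and any shortfall.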